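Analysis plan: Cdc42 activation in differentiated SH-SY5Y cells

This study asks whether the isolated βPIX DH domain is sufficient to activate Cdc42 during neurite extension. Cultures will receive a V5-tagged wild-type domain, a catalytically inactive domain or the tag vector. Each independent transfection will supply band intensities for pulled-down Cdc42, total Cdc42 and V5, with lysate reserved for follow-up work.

These signals arise from endogenous exchange factors as well as the introduced fragment. Non-muscle myosin II inhibits Dbl-family factors through DH binding, so an inactive competitor may release them and boost Cdc42-GTP. A mutant reference would mask this.

We will therefore normalize active/total Cdc42 to the tag vector. Equal rises at equal expression will suggest noncatalytic activation. Because the literature is divided, we will check competition directly, immunoprecipitating native βPIX by an epitope outside DH. Reduced myosin IIB per βPIX will count as support for displacement, though not proof of cause.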